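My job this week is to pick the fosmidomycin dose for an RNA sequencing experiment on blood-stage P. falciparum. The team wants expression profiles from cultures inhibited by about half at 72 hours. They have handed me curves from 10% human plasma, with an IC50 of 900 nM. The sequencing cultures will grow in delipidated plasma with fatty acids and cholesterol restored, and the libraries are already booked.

Most people would simply use 900 nM, but that probably overshoots. Whole plasma, even at 10%, cushions the drug with salvageable lipid, likely geranylgeraniol, which our supplements don't replace. I expect an IC50 nearer 300 nM. Since evidence for that threefold drop is limited, I'll first run twofold dilutions from about 19 to 4,800 nM alongside the same donor's whole plasma, then dose at the fitted delipidated IC50. I also can't describe these profiles as free of salvage. Some continues after delipidation, as it would in lipid-rich albumin.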